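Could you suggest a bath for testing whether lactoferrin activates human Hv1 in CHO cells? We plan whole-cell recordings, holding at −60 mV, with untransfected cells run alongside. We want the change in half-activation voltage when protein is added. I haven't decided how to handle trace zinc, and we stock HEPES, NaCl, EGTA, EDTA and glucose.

Native currents would be most people's concern, but your untransfected cells will reveal those.

Think instead about anything you might add to every solution to tidy the baseline. When preparation raises the reference signal, a real change can vanish in the subtraction. Geochemists estimate weathering products by subtracting what can be extracted from fresh crushed rock, yet that blank can yield more than the weathered sample, probably because crushing creates reactive surfaces.

A chelator could likewise give you an already activated baseline, and you might discard lactoferrin wrongly.

In HEK293T cells, 1 mM EGTA or EDTA shifts Hv1 activation by roughly −40 mV and leaves albumin, a strong activator, with no further effect. Masking varies between preparations, so in CHO cells it is only a suspicion. Start with 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, without chelator or added divalents. Put 1 mM EGTA in a separate aliquot, and compare neither addition, each alone and both at matched pH. If lactoferrin works, address zinc with the low-affinity H140A mutant, where direct activation should persist, and test association by FRET.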